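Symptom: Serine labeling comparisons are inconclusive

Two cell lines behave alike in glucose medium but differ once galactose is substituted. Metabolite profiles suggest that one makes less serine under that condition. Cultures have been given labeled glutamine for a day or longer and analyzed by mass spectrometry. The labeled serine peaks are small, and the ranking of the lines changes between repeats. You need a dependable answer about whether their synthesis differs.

Likely cause: Little glutamine carbon reaches 3-phosphoglycerate (3-PG), the precursor of serine, even over several days. Replacing the medium also disturbs the cells, and fresh serum brings in unlabeled glutamine. Labeled galactose is a doubtful substitute because it enters glycolysis slowly.

Fix: Keep growing the cells on galactose, but trace with glucose for just 10–30 minutes. That is enough to label 3-PG strongly, while a defect that developed over days can remain visible.

1. Establish the phenotype in unlabeled galactose, usually for 72 hours. Plate the slower line more heavily so that harvest counts match.
2. Run a dose pilot to find the least [U-¹³C₆]glucose that gives good 3-PG labeling.
3. Deliver that dose as a small volume of concentrated stock into the medium already on the cells. Do not wash or refeed them.
4. Quench separate wells after 10 and 30 minutes, using three or more per line at each time.
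5. Analyze 3-PG and phosphoserine by ion chromatography–MS, and serine by HILIC–MS.
6. Correct for natural abundance and compute each fraction as M+3/(M+0 + M+1 + M+2 + M+3).
7. Inspect 3-PG first. If it is well and similarly labeled, reduced phosphoserine and serine fractions indicate a downstream block. If it differs, divide each product fraction by the 3-PG fraction as a rough adjustment.
8. Rely on 10 minutes if phosphoserine has plateaued, or on 30 if serine from the medium dilutes the signal.
9. Measure pools in wells that received no glucose. High 3-PG with low phosphoserine and serine suggests the block was already there.

Cautions: The result shows how galactose-adapted cells handle newly added glucose. It gives neither absolute flux on galactose nor the normal carbon source, and it may miss a defect that glucose corrects within minutes. Validation is narrow, and short galactose pulses remain untested as an alternative, so seek agreement from pool sizes and enzyme assays.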